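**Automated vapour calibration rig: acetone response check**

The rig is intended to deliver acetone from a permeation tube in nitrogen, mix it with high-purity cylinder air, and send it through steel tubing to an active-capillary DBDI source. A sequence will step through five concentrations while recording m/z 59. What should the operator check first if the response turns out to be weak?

Check the gas moisture before retuning. In very dry air, small ketones give mostly fragments, and the blank's total ion current drops more than tenfold. The onset on any particular rig has to be found by testing.

Bubble the carrier through pure water, at 850 sccm in about 1100 sccm total, and wait at least 8 minutes. Compare humid, dry and humid full scans from m/z 10 with settings fixed. If m/z 59 fades and returns, leave the bubbler in and recalibrate, keeping humidity the same for standards and samples.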